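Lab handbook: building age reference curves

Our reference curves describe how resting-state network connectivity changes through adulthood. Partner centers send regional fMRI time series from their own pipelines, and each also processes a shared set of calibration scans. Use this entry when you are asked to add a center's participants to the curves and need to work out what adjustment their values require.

1. Request filtered and unfiltered calibration outputs from every center, on one atlas. Paperwork alone can mislead: in ABIDE, three pipelines deliver the advertised band-pass, but NIAK's "filtered" series are simply its unfiltered series.

2. Find the largest absolute difference between the two outputs for each scan. If it is zero, switching the option changed nothing.

3. Plot spectra at the correct repetition time, including some from the incoming cohort. This reveals whether duplicates are both filtered or both unfiltered. Judge by the upper cutoff, because drift correction mimics the lower one.

4. Run all verified unfiltered series through the lab's filter. Otherwise, a skipped filter at a center with older volunteers could pass for aging.

5. Calculate paired center differences in arctanh(r) for each network on the calibration scans, before and after step 4. The change estimates what mismatched filtering contributed. Base any adjustment on what remains.

6. Subtract mean between-network from mean within-network correlation. If the result is near zero, check region order and alignment before pooling, since omitted filtering should blur networks only slightly.

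7. Repeat for every delivery, because such faults can be specific to one export.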